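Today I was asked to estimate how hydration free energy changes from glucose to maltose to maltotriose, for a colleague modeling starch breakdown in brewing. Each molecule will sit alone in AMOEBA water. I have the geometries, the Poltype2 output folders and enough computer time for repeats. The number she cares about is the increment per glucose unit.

Most people would run the parameters as delivered and trust errors to cancel between chain lengths. I can't rely on that. The standard recipe cuts hydroxyl oxygen quadrupoles to 0.6–0.7, an adjustment made for small alcohols. At 0.7, each hydroxyl loses around 1 kcal/mol of favorable hydration, and each new residue brings three more. My increment would shift by roughly 3 kcal/mol.

So I'll compare the finished files with the gas-phase multipoles and divide any reduced oxygen quadrupole, component by component, by its factor. The hydrogens get no scaling.

For each sugar, I'll take the free energy of turning off electrostatics in vacuum, then subtract those of turning off electrostatics and van der Waals interactions in water. Three replicates will supply my error bars. β-glucose should land near −26 kcal/mol, though the experimental anchor is shaky, so I'll also look for about 11 hydrogen bonds to water.

I owe her two cautions. The α1→4 torsions need their own check against NMR, and these parameters give overly sluggish diffusion in syrups.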